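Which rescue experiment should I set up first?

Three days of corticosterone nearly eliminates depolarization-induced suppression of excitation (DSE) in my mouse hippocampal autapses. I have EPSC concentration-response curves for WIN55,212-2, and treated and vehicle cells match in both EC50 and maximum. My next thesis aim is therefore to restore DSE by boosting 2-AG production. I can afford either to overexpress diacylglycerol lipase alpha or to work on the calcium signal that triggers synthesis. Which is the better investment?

**Best answer**

A WIN curve can stay unchanged, EC50 included, when CB1 has lost so much function that DSE almost disappears. The likely explanation is receptor reserve: a high-efficacy agonist needs few of the available receptors, whereas a partial agonist needs most. Both your rescues assume a supply defect that you haven't established, so test 2-AG and THC before paying for either.

1. Bypass synthesis by applying about 0.1–10 µM 2-AG to treated and vehicle sister cultures. Expect a control EC50 around 0.4 µM, and extend the range until both groups plateau.
2. Apply the partial agonist THC at about 0.01–1 µM. Evoke EPSCs at 0.1 Hz, since faster stimulation weakens its effect. Ideally, your WIN comparison should use that rate too.
3. Compute inhibition as 100 × (1 − drug amplitude/baseline amplitude). Compare EC50s and maxima from logistic fits, or use two-way ANOVA over shared concentrations if responses are too small to fit.
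4. If 2-AG underperforms, retest a submaximal concentration with its breakdown blocked by 1 µM JZL184. Longer-lasting DSE shows that the blocker works, and a remaining deficit argues against accelerated degradation.
5. See whether the problem extends to adenosine A1 receptors, using the partial agonist capadenoson at 30 nM and the full agonist cyclopentyladenosine at 10 nM.

If all three cannabinoids act normally, a supply rescue makes sense. If 2-AG and THC are weaker, rewrite the aim around impaired CB1 signaling. Don't call that receptor loss, which should also move WIN rightward, because altered ligand-specific coupling is possible. Inhibitory synapses can carry far more CB1 and need their own test.

The evidence for this masking is limited and labs disagree, so let these curves tell you whether it applies to your cells.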